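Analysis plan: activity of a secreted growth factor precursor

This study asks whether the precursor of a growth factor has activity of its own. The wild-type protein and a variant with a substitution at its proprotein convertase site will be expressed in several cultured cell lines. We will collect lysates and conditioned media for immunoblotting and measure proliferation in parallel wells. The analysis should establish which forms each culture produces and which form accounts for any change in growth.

Validate the variant separately in every host before treating it as uncleavable. Cell lines carry different proteases, and some may cut outside the mutated site. GDF15 R193A, for example, resists processing in SW480 but yields mature-sized protein in Caco-2, possibly through a second motif at residues 209–212. Assuming a complete block could credit the precursor with its product's effects. That backup site is untested, and how often other proteins escape is unknown, so we will check directly.

1. We will search the complete precursor, mature domain included, for two arginines separated by two residues. Matches are only candidates, since folding may conceal them.

2. We will estimate each fragment at 0.11 kDa per residue, add tags and glycans, and confirm that it carries the antibody's epitope. A cut near the usual site may give a product that looks like normal mature protein.

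3. Every line will receive empty vector, wild type and variant, with C-terminal tags to distinguish the constructs from endogenous protein. A line in which the substitution blocks processing will serve as the reference.

4. Cleavage will be scored on reducing blots of conditioned medium. Lysates may contain almost nothing but precursor even with wild type, making any variant look resistant.

5. The processed fraction will be mature signal divided by the sum of mature and precursor signals. Because baseline processing varies, we will compare variant with wild type within each line, noting that precursor retained in the matrix can raise the fraction.

6. Wherever mature protein remains, we will apply convertase and metalloproteinase inhibitors separately. A suspected backup site will be tested by identifying the product's N-terminus or by using a double mutant confirmed to be secreted.

7. Growth effects will be assigned to the precursor alone only where mature protein is negligible. Elsewhere, we will replace the line or construct.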